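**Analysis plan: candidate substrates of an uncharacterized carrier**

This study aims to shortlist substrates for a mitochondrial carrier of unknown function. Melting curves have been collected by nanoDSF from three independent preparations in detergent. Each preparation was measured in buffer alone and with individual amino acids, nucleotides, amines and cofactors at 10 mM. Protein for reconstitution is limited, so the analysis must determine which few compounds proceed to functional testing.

**Initial hits.** We will calculate ΔTm = Tm(with compound) − Tm(without compound) and estimate uncertainty across preparations. All hits will be provisional, because 10 mM glycine or alanine can raise carrier melting temperatures nonspecifically by approximately 0.5–1°C. Replicate agreement, chemical clustering and inactivity of other compounds will not count as proof of recognition.

**Deciding comparison.** Each hit will be retested at 10 and 50 mM on the target and several carriers with established, unrelated substrates. Buffer, detergent and lipid will be matched where possible, and each protein will supply its own baseline. Since evidence on the background effect is limited, this panel will replace any fixed cutoff.

**Selection.** Compounds that stabilize only the target will receive priority, followed by those whose target shift greatly exceeds the panel's. Similar shifts across carriers will be classed as probably nonspecific, regardless of dose dependence.

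**Confirmation and reporting.** Selected compounds will undergo liposome transport assays, with genetic or metabolomic support sought if reconstitution fails. If none qualifies, we will report no convincing candidate and extend the library.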